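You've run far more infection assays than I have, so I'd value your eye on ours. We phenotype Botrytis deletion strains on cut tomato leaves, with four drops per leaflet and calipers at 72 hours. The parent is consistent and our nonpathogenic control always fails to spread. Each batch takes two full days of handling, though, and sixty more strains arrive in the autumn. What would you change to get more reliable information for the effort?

I'd replace the calipers with photographs. Shoot at 72 hours with a fixed camera, diffuse light, a ruler and a label, then batch measure areas in Fiji or PlantCV. Check one batch against calipers before switching.

Put the parent and three mutants on each leaflet, rotating positions, so leaf variation largely cancels out. If lesions merge, use one pair per leaflet. Analyse with plant and batch as random effects, and score failure to spread separately from size.

Cut tomato can hide defects in reactive oxygen detoxification, even when controls behave. Other gene classes are less certain, so pilot a few strains in parallel on tomato and attached bean, Nicotiana benthamiana and Arabidopsis. Test for a strain × host interaction and keep hosts that reveal extra defects.

Screen the sixty in two independent batches of about eight leaves or leaflets per strain and host, drawn from several plants, keeping your nonpathogenic control in each. Save fuller replication and independent transformants for the hits. Freezing counted spore aliquots in glycerol also saves setup time, provided germination holds up.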